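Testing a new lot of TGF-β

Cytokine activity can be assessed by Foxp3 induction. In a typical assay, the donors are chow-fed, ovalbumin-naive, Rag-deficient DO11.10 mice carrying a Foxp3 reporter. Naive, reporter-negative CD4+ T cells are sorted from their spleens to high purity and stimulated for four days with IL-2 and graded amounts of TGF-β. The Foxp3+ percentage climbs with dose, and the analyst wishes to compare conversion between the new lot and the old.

Such curves arise when activated naive cells switch on Foxp3. Existing Tregs could confuse the reading in intestinal preparations, where this strain can exceed wild-type percentages despite having no thymic and few splenic Tregs. That partly diet-dependent population looks thymic by Helios, Neuropilin-1 and demethylation. Reports of it are mixed, so gut experiments need their own untreated measurements for each tissue and diet.

Here, the starting cells were sorted Foxp3-negative from spleen. Read the increase as conversion, subtract the value without TGF-β, and compare the lots' half-maximal doses as usual.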